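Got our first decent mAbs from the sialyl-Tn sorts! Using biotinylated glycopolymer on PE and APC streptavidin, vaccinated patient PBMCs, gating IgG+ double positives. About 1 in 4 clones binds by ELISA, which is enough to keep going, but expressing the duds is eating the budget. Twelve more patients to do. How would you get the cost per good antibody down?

I'd add a decoy to the sort. Both your probes share streptavidin, biotin, linker and polymer backbone, so cells recognising any of those look double positive. Put the same biotinylated polymer without sialyl-Tn on BV421 streptavidin, add it 10 to 15 minutes before the probes, and sort only decoy-negative cells. Assemble each separately and quench with free biotin.

First, run your existing duds by ELISA against blank polymer, streptavidin and the actual sorting complex. Binding to either of the first two confirms that a decoy will help. Clones binding only the sialyl-Tn complex may be real but weak, while those binding nothing suggest a loose gate or poor expression, so check IgG levels too. If those look fine, the cells may have bound the probe's sialic acid through Siglecs, which the decoy would miss. Which Siglec matters depends on the linkage, so test blocking antibodies on spare cells before adopting one, starting with CD22 since sialyl-Tn is α2,6-linked.

Index sort from now on, and favour cells with high probe signal relative to surface IgG. After sequencing, express one member of each expanded, mutated lineage first, returning to the relatives of hits. Linear expression cassettes in 1 mL transfections give enough supernatant for ELISA, so only binders need cloning and purification. Include ovine submaxillary mucin, with and without sialidase, to confirm recognition of the natural antigen.

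Try this on two patients before committing the other ten. If you're still below about half, culture single cells on CD40L feeders with IL-2 and IL-21 for two weeks and clone only the ELISA-positive wells.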